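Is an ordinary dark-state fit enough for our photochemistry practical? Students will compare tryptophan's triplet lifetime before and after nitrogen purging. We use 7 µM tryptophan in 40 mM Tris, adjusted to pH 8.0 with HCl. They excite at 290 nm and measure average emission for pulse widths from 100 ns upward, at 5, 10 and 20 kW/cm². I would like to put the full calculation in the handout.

Yes, the ordinary fit is appropriate. It gets into trouble mainly when tryptophan is in acid with little or no buffer. There, sluggish protonation changes driven by the light appear to raise the fluorescence over 0.5–10 µs and obscure the triplet. Your HCl only titrates 40 mM Tris to pH 8.0, so the solution is well buffered and far above the carboxyl pKa. Keep the recipe and give the students these steps.

1. Record all three irradiances in air at a duty cycle of about 1%, which lets the molecules recover between pulses. Repeat after purging, keeping nitrogen over the sample.
2. Normalise each curve to its short-pulse signal.
3. Convert irradiance in W/cm² to photon flux Φ by dividing by the photon energy, 6.85×10⁻¹⁹ J. Multiply by the absorption cross section σ at 290 nm to obtain the excitation rate.
4. Express triplet build-up below saturation as b = σΦ·τ·kisc, where kisc is the intersystem crossing rate. A fluorescence lifetime τ of about 3 ns suits this pH.
5. Give the triplet term an amplitude of b/(b + kt) and a relaxation rate of b + kt, where kt is its decay rate. Include a radical that relaxes in 60–100 µs and one slower dark state, and average the model over each pulse.
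6. Fit the curves globally, sharing kisc and allowing a separate kt for each gas. Report 1/kt as the triplet lifetime.

Students should find kisc in the region of 28 µs⁻¹. In air, kt should be around 0.74 µs⁻¹, corresponding to a lifetime of about 1.4 µs. Thorough deoxygenation should bring it to around 0.09 µs⁻¹, or about 11 µs, and visibly deepen the triplet step. If a purged sample gives a much shorter lifetime, have them look for air leaks and purge for longer.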